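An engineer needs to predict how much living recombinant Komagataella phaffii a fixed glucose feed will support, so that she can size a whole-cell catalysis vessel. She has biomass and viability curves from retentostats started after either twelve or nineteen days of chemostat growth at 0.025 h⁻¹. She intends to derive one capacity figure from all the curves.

Glucose supplies growth, production and maintenance. When growth, production and death become negligible, supply balances maintenance: D × CS = mS × X. Viable biomass X therefore equals perfusion rate D times feed concentration CS, divided by maintenance mS.

However, mS can depend on chemostat duration, even after steady state. An extra week can nearly double it, roughly halving X. She should therefore fit the durations separately and specify the matching duration in her design, provisionally about seven volume changes. Evidence is sparse, so she should replicate both durations before sizing the vessel.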